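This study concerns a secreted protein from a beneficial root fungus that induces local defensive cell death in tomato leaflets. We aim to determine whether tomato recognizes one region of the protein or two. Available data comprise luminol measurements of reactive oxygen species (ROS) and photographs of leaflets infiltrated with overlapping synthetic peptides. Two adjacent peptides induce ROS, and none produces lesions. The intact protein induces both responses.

A hasty analysis would assign ROS and death to different epitopes, although a segment that is nonlethal as a free peptide may kill on a carrier. We will therefore classify the existing death negatives as unresolved.

The ROS core, an extension with four native residues on either side, and successive truncations will be purified as uncleaved fusions to His-tagged maltose-binding protein (MBP). All will be checked by mass and infiltrated at equal molarity, well above the half-maximal dose from a full-length dilution series. Each leaf will carry identically purified MBP and the full-length fusion. Because support for a format effect is limited to one family, the exactly matching free core will be included.

Lesions will be scored on days two to five in three independent experiments. Inactivity at that dose will require repeated resemblance to MBP while a longer fusion kills.

Alanine scanning will use fusions for death and peptides for ROS. Largely shared essential residues will support one epitope, subject to confirmation that inactivating substitutions abolish both responses in the full-length protein.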